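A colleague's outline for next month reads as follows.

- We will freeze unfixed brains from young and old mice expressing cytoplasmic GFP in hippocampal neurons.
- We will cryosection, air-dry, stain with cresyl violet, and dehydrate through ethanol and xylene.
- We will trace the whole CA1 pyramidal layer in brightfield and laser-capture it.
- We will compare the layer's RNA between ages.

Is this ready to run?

**Review:** Yes, it is. Soluble GFP does vanish from fresh-frozen mouse brain sections after air-drying, ethanol and xylene, which matters when fluorescence tells you which cells to collect. Here you will find the target in brightfield from its anatomy and the cresyl violet stain, and you will collect the entire layer. You would draw the same boundary whether or not any GFP remained. A different reporter or special handling to preserve fluorescence would add work without changing the sample. Go ahead with the standard processing as written.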